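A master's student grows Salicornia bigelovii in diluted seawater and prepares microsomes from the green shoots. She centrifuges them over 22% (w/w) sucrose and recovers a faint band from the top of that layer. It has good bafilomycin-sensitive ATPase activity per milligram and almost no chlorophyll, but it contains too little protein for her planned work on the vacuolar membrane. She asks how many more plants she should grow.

**Why might more plants be unnecessary?**
Most of her tonoplast probably sank. Its estimated density in these shoots is 1.11–1.13 g/mL (26–31% sucrose), exceeding her layer's 1.09 g/mL. Purity does not establish recovery.

**How can she check that estimate?**
She should spin microsomes through continuous 20–45% sucrose (100,000 × g, 14 hours, 4°C), then determine each fraction's density and share of total bafilomycin-sensitive activity.

**What should she change afterward?**
She should choose two sucrose concentrations that narrowly enclose the measured peak, collect where those layers meet, and test for contaminating membranes.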